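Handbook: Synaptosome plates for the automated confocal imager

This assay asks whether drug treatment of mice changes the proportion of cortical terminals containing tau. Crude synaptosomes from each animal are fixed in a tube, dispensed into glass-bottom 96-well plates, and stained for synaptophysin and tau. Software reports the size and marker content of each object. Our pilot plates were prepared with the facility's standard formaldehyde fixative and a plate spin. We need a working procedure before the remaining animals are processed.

Replace both the fixative and the spin. Formaldehyde makes free synaptosomes stick together, and cold, short exposure and glycine do not prevent it. The software may then count a tau-positive particle and its negative neighbor as one positive terminal. Size gates miss such small clusters.

1. Coat the wells with polylysine beforehand. Its positive charge holds the negatively charged particles throughout staining, without surface crosslinking.
2. Work in small batches with minimal pelleting. Waiting and packing aggregate even unfixed material, and diluting it afterward will not help.
3. Resuspend in ice-cold PBS and disperse with a single passage through a 27-gauge needle. Exclude Tris and other amines, which compete for the fixative.
4. Dissolve ethylene glycol bis(succinimidyl succinate), called EGS, at 45.6 mg/mL in dry DMSO just before use. This 100 mM stock is needed because EGS dissolves poorly and hydrolyzes in water.
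5. Use 20–25 µL of stock per mL of final suspension for 10 minutes. The resulting 2–2.5 mM EGS fixes without adding visible clumps, making this the key step.
6. Add glycine, pH 7.0, to 50 mM and hold for 30 minutes at 4°C to inactivate the remaining EGS for good.
7. Dispense, leave for one hour, and rinse twice with PBS. Attachment is spontaneous, so do not centrifuge.
8. Open the membranes with 0.05% Triton X-100 for 10 minutes, then block and stain. Use antibodies checked after EGS, since compatibility can vary.
9. Include unfixed wells at matching density. Larger brightfield objects in the fixed wells point to fixation-induced clumping.
10. Plate serial dilutions to find a loading with few accidental neighbors.
11. Dye two aliquots differently, combine them before processing, and count two-color objects. These suggest aggregates that steps 9 and 10 cannot exclude.

Review the control wells before accepting colocalization counts. The benefit of EGS rests on qualitative observations, and the frequency of remaining aggregates is unknown.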